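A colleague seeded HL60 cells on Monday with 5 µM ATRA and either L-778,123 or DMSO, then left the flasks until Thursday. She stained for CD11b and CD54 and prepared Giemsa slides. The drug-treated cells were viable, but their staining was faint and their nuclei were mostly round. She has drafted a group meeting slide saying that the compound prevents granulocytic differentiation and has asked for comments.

That slide would mistake suppressed readouts for a failure to differentiate. Cells left in L-778,123 can strongly induce granulocytic genes while showing exactly this appearance. The drug affects both staining and shape, so their agreement does not secure her conclusion, and a burst assay on those flasks would mislead too.

She should repeat the experiment with untreated and drug-only flasks added, making Day 3 RT-qPCR for ITGAM, ITGB2 and JAML the deciding measurement. After normalizing to a reference shown to be stable, she should ask whether the combination tracks ATRA plus DMSO and clearly exceeds both new controls. If so, the program is proceeding. Her original claim holds only if viable cells fail this test as well. Partial induction needs independent repeats, as there is no validated threshold.

She should also transfer washed duplicates of both ATRA cultures into fresh medium without either agent on Tuesday, at 24 hours. Surface markers and respiratory burst on Thursday would confirm that the cells can mature functionally. Persistently round nuclei should be reported as a separate finding.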